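Repetition tests only those parts of a measurement that are allowed to change. If a major source of error stays fixed, results can agree closely and all be wrong.

Simulations of a cyclic peptide, for example, may settle repeatedly into one incorrect shape. Escape requires neighbouring backbone angles to flip together, and none of the runs is hot enough to manage it. A different simulation protocol can expose the trap.

Similarly, one PCR of long CAG repeats gives peaks that look like separate populations, however often its product is measured. A new reaction puts peaks elsewhere, possibly because only a few long molecules get copied.

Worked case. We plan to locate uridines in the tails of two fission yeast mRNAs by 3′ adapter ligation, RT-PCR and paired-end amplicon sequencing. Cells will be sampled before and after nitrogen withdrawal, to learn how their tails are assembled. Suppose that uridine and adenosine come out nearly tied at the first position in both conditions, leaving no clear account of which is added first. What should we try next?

Deeper sequencing is tempting, but it would keep the preparation constant and merely sharpen any error belonging to it. More reads resemble more measurements of one PCR product. Even fresh reactions, which help with CAG repeats, could agree as misleadingly as the trapped simulations do.

The parallels cannot give the direction of error. That comes from maternal mRNAs, where amplicons can produce just such a tie while other methods find little junction uridine. The cause is unknown, and whether yeast behaves likewise needs testing. If so, we might invent two assembly routes for tails that nearly all begin with adenosine.

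The next experiment is an independently prepared library. Sequence ribodepleted RNA from both conditions, seeking a few dozen junction-spanning reads for each transcript, and check against the genome that the supposed first tail base is not UTR. A real tie should reappear, whereas a few percent uridine would leave it unconfirmed. If it does recur, inspect single reads for uridine followed by adenosine. If it does not, report both counts and propose no assembly mechanism.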